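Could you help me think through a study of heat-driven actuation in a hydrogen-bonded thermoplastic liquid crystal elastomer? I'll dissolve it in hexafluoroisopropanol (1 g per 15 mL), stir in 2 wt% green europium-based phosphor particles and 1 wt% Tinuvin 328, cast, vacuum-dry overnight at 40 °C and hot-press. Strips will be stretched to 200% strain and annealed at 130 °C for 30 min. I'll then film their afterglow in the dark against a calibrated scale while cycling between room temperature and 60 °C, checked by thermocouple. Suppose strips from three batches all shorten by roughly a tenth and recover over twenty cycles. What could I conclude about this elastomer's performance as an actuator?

I first want to know whether anything besides actuation could give a reversible shortening of a tenth. Ordinary thermal expansion, at roughly 0.02% per degree over 35–40 degrees, is under 1% and has the opposite sign. Solvent loss or relaxation of the stretch would cause one-way shrinkage, and neither would recover twenty times. Hot-pressing and annealing at 130 °C should also remove most residual hexafluoroisopropanol, which boils near 58 °C.

Next I wonder whether the glow can mislead me. Twenty cycles at a few minutes each take an hour or more, over which afterglow can fade a hundredfold, and warming empties the traps faster. I may therefore need to recharge between cycles. But on a 20 mm strip, the movement is 2 mm, whereas brightness-dependent edge shifts should be roughly a tenth or two of a millimetre in a focused, unsaturated image. Fading would also give a drift, and the brightening on heating would tend to make the strip look longer. A strip a few tenths of a millimetre thick equilibrates within seconds to tens of seconds, so ordinary dwell times suffice.

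Could the additives be responsible? The dense phosphor occupies under 1% of the volume, too little to reinforce the material much or to drive movement. The 1 wt% Tinuvin might shift the transition by a few degrees, which could alter the exact stroke at 60 °C but would not create reversible contraction. In the dark, photothermal heating plays no part.

I would conclude that this formulation is a reproducible, reversible thermal actuator, giving about 10% contraction between room temperature and 60 °C for at least twenty cycles. That fits an aligned network, held by hydrogen bonds, losing and regaining liquid crystalline order. Force, work under load, maximum stroke and long-term fatigue would need their own measurements.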